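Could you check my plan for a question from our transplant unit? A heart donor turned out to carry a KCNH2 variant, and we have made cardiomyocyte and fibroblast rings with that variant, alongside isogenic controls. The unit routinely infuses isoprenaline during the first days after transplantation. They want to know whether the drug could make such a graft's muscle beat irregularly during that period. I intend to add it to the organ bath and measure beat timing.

Go ahead with the bath experiment. It would fall short if you were asking about nerve-driven events, since KCNH2 variants can make sympathetic neurons overactive, provoking propranolol-resistant irregularity even where isoprenaline steadies the beat. That question calls for fused variant-carrying organoids and the first 30 seconds of 30 µM nicotine under 100 nM atropine. A newly transplanted heart, however, is disconnected from its sympathetic supply, and your drug arrives through the blood. Bath application represents that exposure.

Titrate calcium to half-maximal contraction and record spontaneous beating. Add isoprenaline in increasing steps, covering the low nanomolar range relevant to infusion and ending at 1 µM. Run vehicle-treated rings in parallel to reveal drift, and use several independent differentiations.

At each step, calculate the rate and the standard deviation of interbeat intervals, then compare changes from baseline between genotypes. Read the traces so that smooth acceleration is not scored as irregularity, and confirm suspected afterdepolarizations with voltage recordings. Report the outcome as the drug's direct effect on engineered muscle, which cannot alone establish clinical safety.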